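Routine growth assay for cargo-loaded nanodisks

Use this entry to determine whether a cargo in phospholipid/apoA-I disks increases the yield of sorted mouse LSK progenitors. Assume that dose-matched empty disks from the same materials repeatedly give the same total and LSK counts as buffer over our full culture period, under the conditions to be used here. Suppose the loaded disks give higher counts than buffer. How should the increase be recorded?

1. Consider whether the carrier adds growth. Empty disks can raise total and absolute LSK counts in six-day mouse cultures while leaving 24-hour β-catenin measurably unchanged, and a buffer comparison then overcredits the cargo.
2. Apply the evidence for our conditions. Matched empty disks equal buffer on both counts over the whole culture, so the carrier alone adds nothing here.
3. Subtract the buffer counts from the loaded-disk counts as usual, because the two baselines agree. Record the extra growth as the cargo's effect.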